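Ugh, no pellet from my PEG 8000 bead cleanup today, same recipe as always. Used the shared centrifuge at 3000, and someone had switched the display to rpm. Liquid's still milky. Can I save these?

Yes, very probably. Milky liquid means the beads are still suspended, and a slow spin won't have harmed them. If your recipe calls for 3,000 g, then 3,000 rpm gave you only about 800 g in a small rotor or 1,800 g in a large benchtop one, which can easily be too little in viscous PEG.

1. Keep all the liquid, including anything you've already poured off, and don't dilute it. If the beads are carrying DNA, the PEG and salt are what keep it bound.
2. Switch the display to rcf or g and check the number again, since toggling may simply convert the old speed. If you have to use rpm, 3,000 g is about 5,800 rpm at an 8 cm rotor radius, 5,200 at 10 cm and 3,900 at 18 cm.
3. Spin for your full usual time at your usual temperature. Check that too, because a centrifuge left cold makes the PEG thicker and settling slower.
4. Once you have a pellet and clear liquid, carry on as normal, saving the supernatant until you've confirmed recovery.

If it's clearer but still hazy, spin for twice as long, or go up to about 6,000 g if the tubes and rotor allow. Go only as hard as you need, because tight pellets are difficult to resuspend. Look along the outer wall too, as beads can form a thin smear in a fixed angle rotor.

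If a correct spin makes no difference at all, suspect the mixture. Check the PEG and salt stocks and the volumes you added, then try a small aliquot with fresh solution at your usual final concentrations before treating the rest. If the beads happen to be magnetic, 10 minutes on a magnet is another way to collect them.

An hour or two of waiting is unlikely to matter. For next time, write both the g value and that rotor's rpm on the protocol.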